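Seeing that a mutated fragment of the protein Alix still captures its partner Gag, a hasty reader would declare their interaction undamaged. In fact, they normally touch at two sites, and the mutation has ruined one. The loss appears only when the other site is removed from Gag. In general, a result with two supports says little about either until the other is taken away.

**Exercise**

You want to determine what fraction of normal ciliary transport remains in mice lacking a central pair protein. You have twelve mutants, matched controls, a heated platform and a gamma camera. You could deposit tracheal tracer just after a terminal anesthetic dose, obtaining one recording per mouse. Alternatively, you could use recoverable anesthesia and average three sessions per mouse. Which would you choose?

**Solution**

Both designs infer the condition of one mechanism from an overall result. That inference fails if a second support holds the result up. Ciliary beating corresponds to the ruined site, and the push of exhaled air to the intact one. Breathing mice can reach about 80% of control clearance with no beating at all, so repeated live sessions could yield a precise overestimate of ciliary function.

Choose the terminal design, the counterpart of removing Gag's other site. Arithmetic cannot replace it, since airflow contributes much in immotile mice and little in normal ones. After a ketamine/xylazine overdose, confirm death and immediately place about 150 nL of tracer near the bifurcation, keeping the body horizontal at 37°C. Record for 15 minutes, fit the first five, and report 100 × mutant slope/control slope. Results elsewhere are mixed, so validate the method in your hands: euthanized controls should approach the live rate of roughly 8–11% per minute, and euthanized mice with known immotile cilia should clear almost none.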